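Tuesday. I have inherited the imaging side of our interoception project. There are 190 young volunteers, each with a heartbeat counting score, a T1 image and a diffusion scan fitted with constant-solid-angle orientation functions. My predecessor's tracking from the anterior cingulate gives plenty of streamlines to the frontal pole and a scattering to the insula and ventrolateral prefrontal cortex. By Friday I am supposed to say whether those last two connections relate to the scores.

I shouldn't regress those counts yet. Macaque tracing supports both connections, but they cross big front-to-back bundles that steer streamlines away, even in probabilistic tracking. I could be correlating scores with tracking failure.

I'll look at the deep white matter beside the cingulate sulcus's anterior tip. If anterior–posterior orientations dominate, I'll mask that crossing, staying clear of the gray–white boundary.

What matters most is changing the tracker's input. I'll register everyone, including orientations, and sample a few hundred common directions. Each voxel and direction gets a standard deviation across volunteers. Back in native space, I'll use new amplitude = old amplitude / standard deviation inside the mask, giving small, dependable lateral signals more influence.

Flooring tiny deviations and restoring each voxel's total amplitude seem sensible, though both are untested. I'll compare floors and cohort halves.

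Then I'll rerun with the same settings, using probabilistic tracking for densities and deterministic tracking to see the backward turn through the extreme capsule. Equal gains everywhere would suggest flattening. Without human ground truth, I'll present original and reweighted results together.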